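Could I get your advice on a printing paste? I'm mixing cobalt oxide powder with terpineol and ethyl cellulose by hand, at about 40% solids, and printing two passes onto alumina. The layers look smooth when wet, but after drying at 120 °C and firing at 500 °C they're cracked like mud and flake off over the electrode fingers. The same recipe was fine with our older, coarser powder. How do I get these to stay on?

Print thinner layers from a better dispersed paste. Finer powder creates higher capillary stress on drying, and hand mixing leaves agglomerates that shrink unevenly. The film then lets go over the fingers because oxide bonds poorly to gold or platinum.

For the next batch, I'd make these changes, most important first:

- Break up the agglomerates. Sonicate the powder in ethanol for 30 minutes, or ball mill it overnight. Add ethyl cellulose already dissolved in terpineol, then evaporate the ethanol while stirring. Start near 25 to 30% oxide and 5 to 8% ethyl cellulose by weight, since the extra surface needs more vehicle.
- Print one pass, aiming for about 5 µm or less after firing. If you need more, fire that layer before adding another.
- Dry gently. Let the print level for 15 minutes, then give it 30 minutes at 60 °C before going to 120 °C.
- Burn the binder out slowly, because fine cobalt oxide catalyzes its combustion. Ramp at 1 °C/min, hold for an hour each near 250 and 350 °C, then finish with one to two hours at 500 °C and cool in the furnace.

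To find which step matters, print one and two passes of your current paste and inspect them under a microscope after drying and again after firing. Lighting through the alumina makes fine cracks easy to see. Cracks after drying point to dispersion, thickness or drying rate, while cracks only after firing point to burnout or sintering shrinkage. If the single pass survives, that may be all you need.

If the film stops cracking but still lifts, clean the substrates with acetone and isopropanol, prefire them, and try firing the layer at 600 °C, accepting some grain growth. Failing that, replace about a quarter of the powder with your old coarse grade to reduce shrinkage. A few percent of low-melting glass frit is the last resort, as it can change the electrical and sensing behavior.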